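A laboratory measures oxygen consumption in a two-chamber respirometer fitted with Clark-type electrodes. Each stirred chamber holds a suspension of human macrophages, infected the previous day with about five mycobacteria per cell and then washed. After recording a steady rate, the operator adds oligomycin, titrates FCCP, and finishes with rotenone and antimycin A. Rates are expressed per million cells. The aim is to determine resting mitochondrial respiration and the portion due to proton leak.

An electrode registers all oxygen consumption, whatever its source. Let A be ATP-linked respiration, L be leak and N be non-mitochondrial consumption. The resting rate is then A + L + N, and the oligomycin rate is L + N.

The final rate is supposed to equal N. However, heavily infected macrophages can respond to FCCP and the subsequent inhibitors with extra consumption, E, probably an oxidative burst. The customary subtractions then become:

Resting − final = A + L − E

Oligomycin − final = L − E

Both results are too small by E, and both turn negative once the final rate exceeds the resting rate. Since E comes from the cells, changing instruments does not remove it.

To isolate N, divide one suspension between the chambers. Treat them identically, except that the second receives solvent whenever the first receives FCCP. Subtract the second chamber's rate after rotenone/antimycin A from the resting and oligomycin rates, recovering A + L and L. Replicate these pairs, measuring N separately for uninfected cells.

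Support for this effect is narrow, so check it in your suspensions. The gap between the chambers' final rates estimates E.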